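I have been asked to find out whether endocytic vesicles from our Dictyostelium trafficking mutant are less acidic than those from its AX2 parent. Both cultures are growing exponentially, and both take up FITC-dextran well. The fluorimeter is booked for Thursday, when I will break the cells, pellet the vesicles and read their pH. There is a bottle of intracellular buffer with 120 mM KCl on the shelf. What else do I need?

I need a different buffer. Above roughly 25 mM monovalent ions, these vesicles can clump and lose acidity, probably by trading internal protons for outside cations while the cold pump sits idle. That could hide a real difference between my strains.

I will let 210 mM sucrose provide the osmotic support, with 20 mM HEPES, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM fresh dithiothreitol. Potassium and sodium already total 18 mM, so I will titrate to pH 7.3 with Tris.

ATP may not bring back a lost gradient, which means working quickly, holding sucrose constant and skipping density gradients. After two passes through a 5 µm filter, I will clear the lysates at 4 °C at 1,000×g for five minutes, then 2,000×g and 4,000×g for ten each. Ten minutes at 20,000×g gives pellets to resuspend in the same buffer with 1 mM ATP and 10 mg/ml BSA and read promptly.

Labs disagree about the salt effect, so before Thursday I will check pH and clumping in parental vesicles across several KCl levels at equal osmolarity.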